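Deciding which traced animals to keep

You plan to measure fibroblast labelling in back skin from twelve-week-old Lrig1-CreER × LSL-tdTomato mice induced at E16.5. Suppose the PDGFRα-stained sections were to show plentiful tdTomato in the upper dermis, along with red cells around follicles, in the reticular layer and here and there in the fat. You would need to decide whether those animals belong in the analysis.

Keep them. Efficient induction of this line gives adult label in the dermal sheath, reticular fibroblasts and occasional Sca1+ cells of the adipocyte layer, so requiring blank deep dermis rejects good mice. For your negative control, use about three never-induced animals matched for genotype, age and hair cycle stage. In every compartment of each mouse, divide tdTomato+ PDGFRα+ cells by all PDGFRα+ cells, tallying sheath and reticular cells separately. Subtract the corresponding never-induced fraction and report the remainder as label caused by induction.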